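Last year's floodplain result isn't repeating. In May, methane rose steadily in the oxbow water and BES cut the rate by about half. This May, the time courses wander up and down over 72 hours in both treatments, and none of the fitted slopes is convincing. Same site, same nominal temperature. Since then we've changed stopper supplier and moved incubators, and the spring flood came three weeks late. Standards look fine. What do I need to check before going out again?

Check the new stoppers first. Wandering in both treatments with good standards points to the bottles or their handling, and a different rubber may seal poorly after piercing or release compounds that affect the microbes. Next comes the incubator, where temperature swings or different lighting could disturb both rates and gas partitioning. The late flood could have lowered production, but that alone should give flat lines within your usual scatter. Compare this year's residuals with last year's: larger scatter suggests a method problem, while similar scatter suggests that the signal has shrunk.

Before going out, run a 72 hour test with sterile water spiked to a typical sample methane concentration. Compare old and new stoppers, in both incubators if possible, with triplicates sampled on your normal schedule. Add some bottles pierced only at the end, and some unspiked blanks to catch methane released by the rubber. Put a temperature logger in a water bottle on each shelf you use.

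If the scatter follows the stoppers, return to the old supplier or use thick butyl, and check that the crimper suits their height. The caps shouldn't turn by hand. If only repeatedly pierced bottles misbehave, sacrifice separate bottles at each time point. If it follows the incubator, use a water bath and match last year's lighting. Either way, shake and equilibrate every bottle at one temperature before sampling. Boil and rinse new stoppers a few times too, since a sterile test won't reveal toxic leachates.

If everything holds steady, the oxbow itself becomes the best explanation. Time the next trip to match last year's interval since the flood, and record oxygen, conductivity and whether it is still connected to the river. Take both stopper types for a live comparison, and add a set with difluoromethane to see whether oxidation is masking production. Flat lines from bottles you've shown to be tight would then be a real difference between years.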